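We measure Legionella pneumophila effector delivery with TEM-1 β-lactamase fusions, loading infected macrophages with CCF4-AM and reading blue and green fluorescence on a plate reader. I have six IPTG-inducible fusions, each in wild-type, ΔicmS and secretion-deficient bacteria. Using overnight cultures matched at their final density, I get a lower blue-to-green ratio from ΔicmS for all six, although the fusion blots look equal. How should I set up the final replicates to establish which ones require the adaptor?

Run them with younger cultures. On entering stationary phase, ΔicmS bacteria degrade the coupling protein DotL, which lowers delivery even of adaptor-independent effectors. This happens inside the bacterium, whatever reporter you use, and matching density or fusion levels cannot correct it.

First, blot equal cell amounts for DotL hourly along both growth curves to see when the mutant starts losing it. Then add IPTG in early exponential phase, allow roughly 2.5 hours, and harvest in late exponential phase, ahead of that decline. Dot/Icm is already active by then. Move induction forward if it would overrun. Check fusion levels, wash, infect with equal numbers and read the plate as usual, with the secretion-deficient strain as background.

Include RalF, which should be delivered about equally by wild type and mutant, and SdeA, which should drop sharply. Keep the signal below saturation so that equality means something. If RalF still falls, collect earlier.

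The size of the bias is uncertain, so run RalF at both culture ages to estimate it in your system.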